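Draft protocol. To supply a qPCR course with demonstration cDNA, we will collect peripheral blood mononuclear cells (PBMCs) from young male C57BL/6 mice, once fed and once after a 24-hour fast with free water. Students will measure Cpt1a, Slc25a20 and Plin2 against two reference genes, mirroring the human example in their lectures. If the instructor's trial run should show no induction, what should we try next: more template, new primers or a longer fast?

Comments. All three fallbacks assume that the right answer in one organism is also right in another. When an expectation is imported like this, an accurate measurement can look like a technical fault, and troubleshooting goes on indefinitely because nothing is broken.

Your expectation comes from human PBMCs, where these PPARα targets rise. In mice fasted for 24 hours, Cpt1a and Slc25a20 can remain level while Plin2 declines. The explanation is unknown. The stage of fasting may contribute, but that is no assurance that a longer fast would help. You could replace sound reagents and stress the animals without improving the class. Laboratories disagree on the pattern, so establish it in your own colony:

1. Verify the fast by lower glucose and insulin, β-hydroxybutyrate near 1 mM and about 13% weight loss.
2. Collect both samples two hours after lights-on, about a week apart, so that the baseline is properly fed.
3. Assay Srebf1, Insig1 and Scd1 for SREBP-1 pathway repression, expecting group fold changes below one.
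4. If these stay flat despite a verified fast, examine baseline feeding, detection limits and cell composition.
5. If they fall, keep the cDNA and give the students these three targets.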